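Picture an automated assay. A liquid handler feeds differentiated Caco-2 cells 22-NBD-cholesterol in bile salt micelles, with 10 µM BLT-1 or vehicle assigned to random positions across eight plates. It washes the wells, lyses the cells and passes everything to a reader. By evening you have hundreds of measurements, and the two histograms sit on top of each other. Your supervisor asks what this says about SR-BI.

Answering "it contributes nothing" would mistake the probe's behaviour for cholesterol's. Here, BLT-1 can leave NBD untouched yet cut 21-methylpyrenyl-cholesterol uptake by more than three fifths. Your tracer matters more than all those wells. So pilot both probes with the inhibitor, and size the run from whichever responds.

Do check this yourselves, since laboratories differ. And is NBD simply passive? Its uptake can decline with high-dose ezetimibe in Caco-2 cells, or in mouse macrophages lacking SR-BI. Test carriers, ezetimibe and transporter knockdown before giving it that role.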